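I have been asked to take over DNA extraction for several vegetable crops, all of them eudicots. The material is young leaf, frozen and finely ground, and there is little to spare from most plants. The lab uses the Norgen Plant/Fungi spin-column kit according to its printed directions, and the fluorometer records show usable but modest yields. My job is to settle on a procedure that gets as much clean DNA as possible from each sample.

A column yield counts only the DNA that was both released from the tissue and captured by the silica. My instinct is to extend the 65°C lysis, but that considers release alone. With this CTAB-based kit, heating can lower recovery, possibly by dissolving polysaccharides that hinder binding. That explanation is unproven. Still, leaving out the heat can give about half as much DNA again in responsive crops, and around triple in squash, so I will start there.

1. I will weigh out no more than 100 mg of frozen powder.
2. I will add 500 µL Lysis Buffer L and 1 µL RNase A and vortex for 20 seconds.
3. I will leave the tubes at about 25°C for 10 minutes, inverting two or three times. The bench must not be cold, or CTAB may precipitate.
4. I will mix in 100 µL Binding Buffer I and put the tubes on ice for 5 minutes.
5. I will spin the lysate through the filter column for 2 minutes at 20,000 × g, then follow the remaining kit directions.

The evidence comes from a single laboratory, so any new species needs a check on spare leaves. I will divide about ten powders into equal masses and change only the temperature. From fluorometer readings, I will calculate the fold change as exp(mean(ln(unheated yield / heated yield))) and run a Wilcoxon signed-rank test. Each species gets its own analysis, since pooling could conceal one that prefers heat. I also want A260/A230 near 2.0–2.2 and an intact high-molecular-weight gel band. Every eluate will be diluted according to its own reading.

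I would expect no gain in Arabidopsis, and I would still begin at 65°C for a grass or an SDS-based kit. Older leaves and other CTAB kits remain open questions.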